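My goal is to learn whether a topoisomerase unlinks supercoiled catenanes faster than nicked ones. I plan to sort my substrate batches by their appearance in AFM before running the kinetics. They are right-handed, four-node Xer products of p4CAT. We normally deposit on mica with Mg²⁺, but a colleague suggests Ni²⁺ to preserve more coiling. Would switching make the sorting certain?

No. Nickel retains more writhe, but even plasmids can still show under half their expected crossings, and whether it distinguishes your two substrates needs testing. With magnesium, these catenanes can look more open supercoiled than nicked, so sorting by appearance could invert the enzyme's apparent preference.

Divide a supercoiled batch into nicked and mock-treated portions, with identical cleanup and gel confirmation. To test nickel, deposit both for 30 minutes in 20 mM HEPES pH 7.4, 3 mM NiCl₂ and compare shapes blind. Until they clearly separate, assign every kinetics batch by gel.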